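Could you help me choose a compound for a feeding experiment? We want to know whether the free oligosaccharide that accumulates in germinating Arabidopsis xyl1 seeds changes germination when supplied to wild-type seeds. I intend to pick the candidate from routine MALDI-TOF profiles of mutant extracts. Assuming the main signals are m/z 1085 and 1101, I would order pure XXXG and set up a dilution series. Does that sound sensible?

Identify the 1101 species before you design the treatments, or you may test only one of two candidates. Extracts of these seeds contain an oxidized XXXG. On your instrument, its sodium adduct is indistinguishable from the potassium adduct of the compound you intend to buy.

Prepare a glycanase-free extract adjusted to 70% ethanol. Separate it by size exclusion in 50 mM ammonium formate with 0.1% formic acid, feeding a high-resolution spectrometer in negative mode. Trace 1061.341 for plain XXXG and 1077.336 for oxidized XXXG. Then fragment 1077 and look for 941, which reflects a cross-ring loss of 136 Da instead of the normal 120.

Include wild-type tissue spiked with plain XXXG before grinding. A seed oxidase might supply the oxygen, but so might the extraction, and conversion of your spike would point to handling.

Don't copy the LC-MS signal ratio into a dosing mixture, since the oxidized sugar may ionize far better. Molar proportions require standards.

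If the fragments confirm oxidation, plan separate treatments for the two forms, and interpret purchased XXXG as a test of the unmodified sugar only.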